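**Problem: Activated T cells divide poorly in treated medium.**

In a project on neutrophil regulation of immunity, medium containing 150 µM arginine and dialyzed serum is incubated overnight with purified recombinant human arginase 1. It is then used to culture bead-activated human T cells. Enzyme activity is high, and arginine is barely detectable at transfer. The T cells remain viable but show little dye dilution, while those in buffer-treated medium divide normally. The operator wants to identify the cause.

**Likely cause:** The enzyme has deprived the T cells of arginine.

**Reasoning:** High arginase activity can mislead when medium has been conditioned by living neutrophils for a day or less. Such medium carries a rapidly released stimulatory factor, and suppression generally wins only after 48 to 72 hours of conditioning. This medium received purified enzyme and never held neutrophils, so it has no source of that factor. Depletion has also been measured directly. The overnight incubation gives no reason to doubt the straightforward reading.

**Action:** Carry out the usual specificity checks.

1. Prepare the medium again with 1 mM nor-NOHA added together with the enzyme. This should preserve arginine and bring division back toward control.
2. Run buffer-only and inhibitor-only wells to exclude effects of the additives.
3. Include arginine-free medium, which should reproduce the arrest.
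4. Express division relative to the same donor's activated buffer control.

If these checks behave as expected, report arginase-mediated suppression. If arginine is preserved but division stays poor, examine the enzyme preparation for contaminants.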